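A measurement energetic enough to reveal a molecule may also remake it. Consider the electrical discharge used to charge vapours for mass spectrometry. Normally it is gentle, but in very dry gas it shatters small ketones, probably because a different proton donor takes over and releases more energy. A pure sample then produces a spectrum full of things that were never in the bottle.

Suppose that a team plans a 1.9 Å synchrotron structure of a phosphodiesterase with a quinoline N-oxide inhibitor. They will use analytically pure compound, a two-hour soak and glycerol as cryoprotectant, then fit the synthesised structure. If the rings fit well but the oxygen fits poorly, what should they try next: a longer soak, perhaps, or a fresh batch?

Both suggestions assume that observation leaves the molecule alone. Yet the X-ray beam, like the discharge, delivers enough energy to break bonds, and the N-oxide is the counterpart of the vulnerable ketone. Its oxygen can move from nitrogen to a ring carbon, even in cryocooled crystals, with the 2-quinolone the likeliest product. Radiation is the probable culprit, though evidence is thin and the frequency unknown. More soaking could waste a synchrotron visit reproducing the same misfit.

The ketone announces its fate through lighter fragments. This product weighs exactly what the inhibitor did, so the team should turn to the map. They should calculate a simulated-annealing omit map, which reduces the influence of their assumed ligand, confirm the ring's orientation, and locate the oxygen afresh. After N-oxide refinement, a negative difference peak on oxygen alone suggests loss; an accompanying positive peak 1.2–1.4 Å from a neighbouring carbon suggests migration. They should then refine the candidates identically and deposit whichever the density supports, stating also what went into the drop.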